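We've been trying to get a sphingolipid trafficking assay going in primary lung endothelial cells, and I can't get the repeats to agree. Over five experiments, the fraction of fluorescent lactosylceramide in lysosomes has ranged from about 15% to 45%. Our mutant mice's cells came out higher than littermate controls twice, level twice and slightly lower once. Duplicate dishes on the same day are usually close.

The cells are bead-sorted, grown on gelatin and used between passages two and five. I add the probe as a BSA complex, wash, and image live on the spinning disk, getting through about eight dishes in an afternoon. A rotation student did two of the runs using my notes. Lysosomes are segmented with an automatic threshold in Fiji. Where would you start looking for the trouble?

I'd start with the time between washing and imaging. The lipid keeps trafficking while dishes wait, so if you label all eight together, each gets a different chase. Duplicates imaged back to back would agree, while the genotype difference could flip with imaging order. Plot your existing results against file timestamps, and ask the student exactly how they timed theirs.

Next time, stagger labeling so every dish gets the same pulse and chase, say 30 minutes cold and 60 minutes at 37 °C. Strip surface probe with defatted BSA, alternate genotypes, and use single-use aliquots from one probe batch.

My second suspect is the cells, since passage, confluence and fibroblast overgrowth all vary between preparations. Compare littermates at the same early passage and days after confluence, and check purity by CD31 or VE-cadherin staining.

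Third is the automatic threshold, which shifts with staining brightness and background. Overlay the masks from your 15% and 45% runs. If they look different in quality, reanalyze everything blind with one background subtraction and segmentation macro.

If none of that explains it, run one control preparation on three separate days to measure the assay's own scatter. Then compare mutant with control within each day, counting independent isolations as your replicates. The true difference may be small or absent.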